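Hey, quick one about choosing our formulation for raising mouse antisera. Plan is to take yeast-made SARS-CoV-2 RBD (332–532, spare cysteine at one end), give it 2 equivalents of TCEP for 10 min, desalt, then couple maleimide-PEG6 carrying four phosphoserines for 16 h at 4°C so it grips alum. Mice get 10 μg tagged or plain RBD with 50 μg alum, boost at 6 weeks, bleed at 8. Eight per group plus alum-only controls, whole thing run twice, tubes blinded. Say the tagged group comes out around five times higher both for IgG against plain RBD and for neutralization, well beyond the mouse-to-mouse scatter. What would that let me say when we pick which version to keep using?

You could say that, at this dose and schedule, the tagged RBD on alum gives about fivefold more RBD-binding IgG and neutralizing activity, and that it's the version to keep for raising antisera.

Both groups get the same amount of antigen and alum, the readout is blinded, and the difference clears the scatter across two runs. Measuring IgG against plain RBD also means antibodies to the PEG or phosphoserines won't be inflating the titre.

The step I'd think about is the TCEP, since RBD has four disulfides of its own and opening them could spoil conformational epitopes. But two equivalents for ten minutes is a mild treatment that favours the exposed terminal cysteine. Substantial misfolding would also tend to lower neutralization relative to binding, whereas yours would have risen together. That tells you the extra antibody is about as useful, per unit of binding, as what plain RBD raises, so I wouldn't worry about the reduction.

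The likely explanation is the one you designed for. Phosphoserines exchange with hydroxyl groups on the alum surface, so the antigen stays attached longer and reaches B cells as a multivalent array. Your experiment compares the finished formulations without testing that mechanism directly, but that's all this decision needs. Go with the tagged version at 10 μg on 50 μg alum, boosting at six weeks and bleeding at eight.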